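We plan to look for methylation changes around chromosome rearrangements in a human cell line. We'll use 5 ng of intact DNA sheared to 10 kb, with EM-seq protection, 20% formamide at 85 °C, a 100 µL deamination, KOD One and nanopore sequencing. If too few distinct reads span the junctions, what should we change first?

Notice that everything passes through a stock heat treatment before you count it. Habitual heating or cooling tends to remove sensitive components while resistant ones keep up appearances. In crude yeast membranes, frozen storage weakens the proton pump Pma1, yet other enzymes go on producing signal.

Your sensitive components are the long strands spanning those junctions. One break prevents amplification, so you would undersample them, and extra cycles would just add duplicates.

Switch to about 67% formamide at 80 °C. This increases yield and apparently complexity, probably because more long molecules stay intact. Elute the protected DNA in 6.6 µL, or concentrate the whole eluate to that, and add 13.4 µL formamide. Heat for 10 minutes, chill immediately, and add the deamination mix. APOBEC copes with the formamide, so don't insert a cleanup.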